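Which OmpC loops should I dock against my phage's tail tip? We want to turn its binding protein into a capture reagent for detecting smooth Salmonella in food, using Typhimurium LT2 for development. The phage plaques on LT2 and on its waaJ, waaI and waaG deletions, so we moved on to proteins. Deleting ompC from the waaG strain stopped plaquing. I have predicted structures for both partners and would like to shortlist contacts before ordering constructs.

Before docking, establish that OmpC matters on the cells you want to capture. All three truncations lack O-antigen, which can make OmpC newly accessible. The phage could use it on those mutants yet depend entirely on a core sugar on smooth cells.

The key experiment is to delete waaB in LT2. This removes the branch galactose, Gal II, while allowing O-antigen attachment. Check by silver staining that the ladder resembles the parent's, because a weak ladder could reopen the protein route. Also build a complemented ΔwaaB strain and a ΔwaaL control, which is rough with a complete core. Keep ΔwaaG, and delete ompC in both LT2 and ΔwaaL.

Plate the phage on everything. For efficiency of plating, divide each smooth mutant's titre by the LT2 titre, and each truncation's titre by the ΔwaaL titre.

Then measure adsorption on everything, including strains that plaque well. Start at 0.01 phage per cell for 20 minutes and refine this with an LT2 time course. The fraction bound is 1 − (supernatant titre / cell-free control titre).

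Resistance in smooth ΔwaaB that is reversed by complementation means the native route needs Gal II. If smooth ΔompC also behaves normally, OmpC is a poor basis for your reagent. A sensitive ΔwaaB clears only Gal II, leaving the main chain unresolved. Poor adsorption with normal plaques on a truncation suggests that the core helps attachment to rough cells without being essential. If ΔwaaL is resistant, O-antigen is required and the truncations cannot settle the question. If it is more sensitive than LT2, O-antigen is a barrier.

Check sugar binding by preincubating phage with purified LPS. Gal II recognition predicts that parental and complemented LPS will block adsorption and ΔwaaB LPS will not.

Nobody knows how common this switch is. Proceed with docking if the smooth ompC deletion impairs adsorption.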